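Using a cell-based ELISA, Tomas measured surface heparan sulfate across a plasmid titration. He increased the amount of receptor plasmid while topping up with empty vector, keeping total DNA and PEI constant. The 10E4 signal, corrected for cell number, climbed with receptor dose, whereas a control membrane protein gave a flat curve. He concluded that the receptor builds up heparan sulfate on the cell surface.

Holding PEI constant and showing a dose response is standard practice, but it cannot separate a gain from a prevented loss. PEI triggers uptake of heparan sulfate proteoglycans. If more receptor blocks more of that uptake, its curve climbs while the control stays flat, with resting levels unaffected.

Tomas should run both titrations with Lipofectamine and PEI side by side, and draw the signal of untreated wells across the graph. The lipid curve is the main result, provided its vector-only point sits on that line. If it does not, he can try stable inducible expression. He should also verify similar surface receptor across reagents with a probe that does not bind heparan sulfate.

At each dose, he should calculate R = receptor / vector from blank-subtracted signals, then log(R with PEI) − log(R with lipid), with confidence intervals from independent transfections.

Two curves rising above the untreated line support his conclusion. A flat lipid curve, with the PEI curve approaching the line from below, suggests PEI-dependent protection. Such protection is thinly documented, and attributing it to endocytosis requires measuring internalization.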